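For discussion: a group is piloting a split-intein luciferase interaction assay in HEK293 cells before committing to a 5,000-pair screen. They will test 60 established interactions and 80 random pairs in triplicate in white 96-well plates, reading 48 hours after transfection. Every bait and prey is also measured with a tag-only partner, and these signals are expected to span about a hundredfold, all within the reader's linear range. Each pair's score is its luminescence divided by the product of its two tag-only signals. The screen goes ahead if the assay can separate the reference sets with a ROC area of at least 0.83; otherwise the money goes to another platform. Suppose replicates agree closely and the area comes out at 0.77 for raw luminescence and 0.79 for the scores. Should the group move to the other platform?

The rule was fixed in advance and both areas miss it, so moving is right provided 0.79 fairly measures what the assay can do.

Variable transfection or pipetting would blur the sets, but close replicates argue against that. Some true pairs will fail because of tag geometry, and irreversible splicing will accumulate signal from chance encounters over 48 hours, but those are real limits that the screen would share. At the reader, saturation is excluded, and white plates usually keep crosstalk small.

The readings are then divided by the product of two controls. That removes background only if background rises in direct proportion to each. It might instead follow their sum, or the scarcer partner, or level off. With each control spanning a hundredfold, the product could span ten thousandfold, so the choice matters. If, for illustration, background followed the square root of the product, raw luminescence would favour bright constructs and the score would favour dim ones just as strongly. Both would be reproducible, and both could give similar, mediocre areas.

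The small gain from 0.77 to 0.79 therefore has two readings. Either construct background has little to do with the overlap, or the division has exchanged one bias for another. The existing data can distinguish them: among the random pairs, regress log luminescence on the two log tag-only signals. The current formula assumes both slopes are one.

Sampling error in the area is roughly 0.04, but that cuts both ways and is no reason to waive the threshold. It does mean that trying formulas until one passes could manufacture a success.

The group should not move yet. They should fit that one background model and score each pair by its excess over the prediction, cross-validating so that no pair helps set its own background. They should screen if that area reaches 0.83 and switch otherwise. I am confident this reanalysis is worth an afternoon, though it may well confirm the failure.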